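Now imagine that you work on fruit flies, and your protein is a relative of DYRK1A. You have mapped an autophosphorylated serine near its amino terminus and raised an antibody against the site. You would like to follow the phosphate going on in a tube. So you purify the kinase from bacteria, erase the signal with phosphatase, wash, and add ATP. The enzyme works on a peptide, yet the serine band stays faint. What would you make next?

Your serine may react only during folding, in which case mature protein has missed its chance. For Ser97 of DYRK1A, the answer is to express an activation-loop phosphomimetic, Y319E or Y319D, in E. coli at about 6 °C. Cold delays the reaction, and the mutation supplies its apparent prerequisite. Cold alone gives unresponsive protein, and the matching Tyr321 mutants aggregate. This is established only for DYRK1A, so test your fly kinase. Try aspartate and glutamate at each candidate prerequisite site, compare expression temperatures, and keep soluble variants that start low and gain signal with ATP.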